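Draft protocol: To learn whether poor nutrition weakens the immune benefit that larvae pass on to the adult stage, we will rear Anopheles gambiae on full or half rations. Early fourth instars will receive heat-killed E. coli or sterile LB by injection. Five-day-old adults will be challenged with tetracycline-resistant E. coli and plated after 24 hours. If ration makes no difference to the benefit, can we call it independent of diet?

Comments: This comparison assumes that a perishable trigger leaves a benefit across metamorphosis. Responses can subside when their trigger disappears, leaving nothing for a second variable to modify.

Your dead bacteria probably disappear too soon on either ration. You could declare diet irrelevant after comparing two benefits of zero.

On the limited evidence available, heat-killed E. coli barely protects adults, while live cells or undegradable beads reduce loads by about 60–80%, apparently because they last. Revise as follows.

1. On both rations, inject about 34,000 colony-forming units of live, tetracycline-sensitive E. coli in 69 nL.
2. Include untreated, LB, heat-killed and microsphere groups to examine persistence.
3. Plate challenged adults on tetracycline to exclude the larval strain.
4. Confirm protection on full rations before judging the effect of diet.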